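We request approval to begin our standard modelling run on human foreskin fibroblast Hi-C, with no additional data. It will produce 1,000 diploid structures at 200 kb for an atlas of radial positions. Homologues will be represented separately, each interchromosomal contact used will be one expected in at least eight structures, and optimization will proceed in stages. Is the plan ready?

Review: The requirement for eight structures is a quota applied before anyone asks what the rejected data contribute. Rules like this concentrate their errors in one kind of observation, so the damage doesn't average out. Clone tracking offers a precedent: demanding a close match to the reference genome can remove one clone's reads and inflate all the other clones, possibly because those reads share a divergent sequence.

Eight in 1,000 amounts to a probability cutoff of 0.008. Beneath it lie a great many real contacts that together hold chromosomes in place, so the atlas would record distorted radial positions.

I recommend approval once the interchromosomal cutoff is about 0.002, or two structures per contact. Nearness to the sampling limit is no reason for exclusion. Carry the stages down to that level even if violations are already low. Because support for the value comes from noise-free simulations, compare the atlas with unfitted DamID or imaging before releasing it.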